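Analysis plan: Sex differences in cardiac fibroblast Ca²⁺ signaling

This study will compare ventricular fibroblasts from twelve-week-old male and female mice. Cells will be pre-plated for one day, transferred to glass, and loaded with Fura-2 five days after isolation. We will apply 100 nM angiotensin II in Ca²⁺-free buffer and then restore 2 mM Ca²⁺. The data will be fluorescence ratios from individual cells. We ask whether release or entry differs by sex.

The primary analysis will use fields exceeding approximately 300 cells/mm². Well-separated cells would simplify segmentation, but sparse cultures become myofibroblast-like by this age and can lose entry altogether, concealing any sex difference.

To obtain eligible fields, we will seed 10,000 cells as a 10 µL drop, no wider than 6 mm, on dry coverslips. Medium will be added gently after one to two hours of humidified attachment. Bovine serum albumin at 0.01% will replace serum at least 24 hours before recording.

Field eligibility will be determined from nuclear counts before traces are viewed. Patch margins will be excluded, and measurement regions will lie within single cells. Release is the peak above baseline, and entry is the sustained rise after Ca²⁺ restoration. Values will be averaged per mouse and compared at matched density and culture age.

Parallel α-smooth muscle actin staining will be reported as a correlate of signaling. Because the density criterion rests on little evidence, absent entry will prompt a review of counts and staining, followed by a density series if needed.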